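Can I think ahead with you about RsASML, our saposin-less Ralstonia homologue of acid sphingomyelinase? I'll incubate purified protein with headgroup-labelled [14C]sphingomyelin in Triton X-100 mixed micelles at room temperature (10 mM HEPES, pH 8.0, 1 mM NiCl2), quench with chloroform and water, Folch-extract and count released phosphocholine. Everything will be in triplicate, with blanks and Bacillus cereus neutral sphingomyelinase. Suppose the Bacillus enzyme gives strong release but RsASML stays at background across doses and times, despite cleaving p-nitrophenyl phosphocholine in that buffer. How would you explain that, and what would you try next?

The obvious reading is that RsASML is an active phosphodiesterase whose substrate isn't sphingomyelin. The Bacillus enzyme shows that the lipid, extraction and counting work, and cleavage of p-nitrophenyl phosphocholine shows that your protein is functional at that pH with nickel. That small, soluble compound has a very good leaving group, so many phosphodiesterases cleave it without touching lipids.

What could undo that is access. Without a saposin domain, might it simply be unable to reach sphingomyelin in a micelle? The Bacillus control doesn't fully answer this, since it has its own membrane-binding surface. But the saposin domain's main job is to make lipid in tightly packed bilayers available, and Triton largely does that job already, dispersing sphingomyelin with its headgroups exposed. Poor interfacial binding might slow a true sphingomyelinase, but I would expect some release in a sensitive radioassay as dose and time increase. You see none, so hidden activity is an unlikely explanation.

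I'd look next at soluble substrates, since the saposin-less mammalian relative SMPDL3A hydrolyses nucleotides. Screen ATP, ADP, CDP-choline and ADP-ribose in the same buffer, identify products by HPLC, and measure kinetics for any hits, with a metal-site mutant to confirm that the activity belongs to RsASML. The straightforward reading holds: it has no detectable sphingomyelinase activity in this assay, most likely because it has a different substrate.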